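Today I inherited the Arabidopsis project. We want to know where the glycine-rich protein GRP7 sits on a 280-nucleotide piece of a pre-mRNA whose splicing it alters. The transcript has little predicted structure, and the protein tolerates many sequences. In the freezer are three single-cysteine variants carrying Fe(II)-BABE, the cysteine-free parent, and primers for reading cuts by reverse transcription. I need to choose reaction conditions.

My instinct is to use clean buffer, since extracts scavenge radicals. But bare RNA offers GRP7 many weak sites, and it could cut at all of them. Dilute nuclear extract may sharpen the map, probably because its proteins cover those sites.

I'll try 0.1 µM RNA with 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate, although the last two may be dispensable. A dose that saturates purified RNA could fall short here, so I'll use both 0.9 and 1.2 µM conjugate. After 30–45 minutes at 30°C, I'll chill, cleave for 10 minutes on ice with 5 mM fresh ascorbic acid and 0.025% H₂O₂, quench, and extend primers.

Mock-conjugated parent in matching extract is my control. After normalizing to invariant bands, I'll call twofold increases strong and repeat anything between 1.2 and 2.

Support for this is slim and may not carry over to plants, particularly if I have to borrow mammalian extract. I'll therefore titrate with and without extract and keep whatever gives the highest reproducible ratios.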